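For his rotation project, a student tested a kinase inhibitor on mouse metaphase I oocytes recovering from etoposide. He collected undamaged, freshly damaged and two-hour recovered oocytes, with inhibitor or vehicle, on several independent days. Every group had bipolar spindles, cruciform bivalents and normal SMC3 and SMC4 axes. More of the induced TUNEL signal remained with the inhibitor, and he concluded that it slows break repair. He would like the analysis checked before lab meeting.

His reading is sound. TUNEL becomes misleading in this kind of experiment when damaged oocytes recover without microtubules, as they do in nocodazole. The bivalents then lose their organisation, and the signal can drop even though damage remains, probably because the enzyme cannot reach the ends. Here the spindles, bivalent shapes and axes were normal in every group, including the oocytes that were damaged and then recovered in the inhibitor. That is the group in which the trouble would appear, so he can proceed with the standard analysis.

1. He should measure background-subtracted TUNEL intensity within a chromosome mask drawn from the DNA stain, using the same acquisition settings throughout and checking that the images are not saturated.
2. He should obtain one value per oocyte and then a mean for each group on each day. Bivalents from one oocyte are not independent replicates.
3. He should confirm that fresh damage raised the signal clearly above baseline in both arms, since a small denominator would make the next calculation unstable.
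4. For each day, he should calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged). Each arm needs its own reference groups, which accounts for any effect of the inhibitor on baseline or initial signal.
5. He should compare inhibitor and vehicle fractions as pairs matched by day, showing every pair along with the mean difference and its confidence interval.

If that interval supports a larger remaining fraction with the inhibitor, he can say that the compound reduces repair of TUNEL-detectable breaks during the two-hour recovery. A single recovery time does not distinguish a delay from a lasting block, so the slide should state the time point. A representative spread from each recovered group will show the audience that the chromosomes were comparable. The data he already has are suitable for this presentation.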